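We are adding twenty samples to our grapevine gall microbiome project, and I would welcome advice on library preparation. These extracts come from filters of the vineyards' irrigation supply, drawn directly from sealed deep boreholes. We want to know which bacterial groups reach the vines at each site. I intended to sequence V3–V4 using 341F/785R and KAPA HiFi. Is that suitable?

Yes, your plan suits these samples. Trouble arises in gall projects when DNA is extracted from the plant itself, because chloroplast genes then consume most of the reads. The remedy there is a reverse primer with a terminal chloroplast mismatch, either shielded from proofreading by a phosphorothioate bond or used with non-proofreading Taq. Outcomes are inconsistent among laboratories, so try it on a few extracts before any tissue work.

Your filters hold groundwater collected before it met vines or daylight. There is no mass of host DNA competing for the primers. Selecting against chloroplast could also cost you Chloroflexi and Planctomycetes, which may be real members of an aquifer community.

Keep the standard pair and KAPA HiFi. Quantify the extracts, use the fewest cycles that give enough product, and carry a blank filter, an extraction blank and a PCR negative through sequencing, since groundwater often yields little DNA. Allocate reads as you normally would, without a host allowance, and inspect the blanks and taxonomic assignments before comparing sites.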